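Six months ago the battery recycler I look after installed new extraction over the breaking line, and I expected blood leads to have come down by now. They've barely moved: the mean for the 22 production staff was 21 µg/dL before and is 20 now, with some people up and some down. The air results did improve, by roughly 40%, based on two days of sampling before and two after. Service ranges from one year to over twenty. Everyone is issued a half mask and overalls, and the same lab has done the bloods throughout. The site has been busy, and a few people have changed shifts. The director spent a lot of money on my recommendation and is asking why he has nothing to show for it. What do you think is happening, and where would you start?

Most likely the extraction works, but much of their lead comes from elsewhere. In order, I'd suspect:

1. They're swallowing it. Wipe-test hands, mask interiors and the canteen, then tighten washing, laundering and smoking rules.

2. Bone stores are sustaining levels, which can take years to fall in long servers. If only newer staff improved, this fits.

3. Airborne intake has barely changed. Two days either side is weak evidence, and overtime, sweeping or poorly fitting masks could cancel the gain. Repeat personal sampling over five or six shifts and check fit. Include those with the highest blood leads and use IOM heads, since group averages hide individuals and some samplers miss coarse dust.

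Start by plotting each person's change against service, job and hours, and take the wipes this week. Tell the director that the air results are encouraging, but blood lead lags and reflects every route. Repeat bloods quarterly.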